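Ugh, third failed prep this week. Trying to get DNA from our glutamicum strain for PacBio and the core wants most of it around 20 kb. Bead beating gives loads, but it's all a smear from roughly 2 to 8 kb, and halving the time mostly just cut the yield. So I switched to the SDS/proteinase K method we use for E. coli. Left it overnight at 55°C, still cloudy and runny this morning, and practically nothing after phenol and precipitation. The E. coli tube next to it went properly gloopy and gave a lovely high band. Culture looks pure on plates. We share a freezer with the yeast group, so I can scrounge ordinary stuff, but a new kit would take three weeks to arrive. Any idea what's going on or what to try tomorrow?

Your cells almost certainly aren't lysing. Corynebacterium glutamicum has tough peptidoglycan under a mycolic acid layer, which SDS and proteinase K barely touch. Beads break it but shear the DNA.

Borrow the yeast group's Zymolyase, which with detergents can release roughly 20 kb DNA. Its glucan target is absent, but it also contains protease, which may be what helps.

Pellet 25 ml of overnight culture. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% each of SDS, Triton X-100 and Tween-80, and 1 mg/ml RNase A, with 30 units (0.3 mg) of Zymolyase 100T. Incubate for 30 minutes at 50°C, then three hours at 37°C. It should turn gloopy.

Strains may differ, so run lysozyme alongside:

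- Harvest 5 to 10 ml of young culture, wash in TE, freeze and thaw.
- Resuspend in 1 ml of 25 mM Tris pH 8, 10 mM EDTA and 10% sucrose with 20 mg/ml fresh lysozyme and RNase A. Incubate for two to three hours at 37°C.
- Test 20 µl with SDS at 1%. If it clears and turns stringy, proceed. Otherwise, incubate longer.
- Add SDS to 1% and proteinase K to 0.2 mg/ml for one to two hours at 55°C.

Extract either lysate with phenol/chloroform, then chloroform, mixing by inversion. Precipitate with isopropanol, spool and dissolve overnight in Tris, using wide-bore tips throughout.

Start cultures tonight, including a backup to subculture into about 2% glycine, which weakens the growing wall. If both methods struggle, use those cells with lysozyme and any available mutanolysin.

As a last resort, grind a pellet under liquid nitrogen before the SDS step, which usually shears far less than beads. Ask the core to check the size before making libraries.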